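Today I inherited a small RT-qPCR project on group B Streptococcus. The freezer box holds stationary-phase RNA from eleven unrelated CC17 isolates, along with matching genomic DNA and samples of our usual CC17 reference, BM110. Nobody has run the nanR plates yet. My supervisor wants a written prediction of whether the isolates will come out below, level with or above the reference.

I should predict that about ten will be above BM110, since 11 × 0.91 is roughly ten. That 91% is the share of CC17 carrying SagCOH1II, a restriction-modification system whose methylation boosts nanR transcription. Clonality tempts me to answer "level", but BM110 is missing this barrier to foreign DNA, which explains both its easy transformation and its deletion-mutant level of nanR.

I will assign carriage by PCR, confirm protection in a methylation-sensitive digest, and predict high values for carriers only. Natural noncarriers are poorly characterized, so I will check whether mine really match BM110.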